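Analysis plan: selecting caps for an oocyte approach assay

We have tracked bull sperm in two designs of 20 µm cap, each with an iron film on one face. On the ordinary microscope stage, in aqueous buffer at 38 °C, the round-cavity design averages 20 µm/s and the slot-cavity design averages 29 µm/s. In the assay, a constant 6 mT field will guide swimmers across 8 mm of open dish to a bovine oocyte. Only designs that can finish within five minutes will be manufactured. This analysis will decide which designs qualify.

Speeds recorded without a field can understate the guided speed of capped sperm by about 40%. Steering increases the distance gained per beat while leaving frequency unchanged, probably because the flagellum changes its waveform when head yaw is restrained. Using our existing speeds would ignore that response and reject the round cavity at 400 seconds.

We will screen using time = distance / (1.6 × field-free speed). This gives 250 seconds for the round cavity and about 170 for the slot, so both remain candidates.

Because support for the multiplier is thin, qualification will depend on new recordings of each design at 0 and 6 mT, lasting three seconds at 500 frames per second. Positions smoothed over 0.1 seconds will give path speed, v, and flagellar curvature will give frequency, f. We will report f and v/f separately, expecting cavity shape to affect mainly the first and the field the second. Toggling the field will test reversibility, and empty caps will reveal any magnetic pulling.

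Guided tracks may spiral, so a design passes only if its progress toward the oocyte reaches 27 µm/s.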